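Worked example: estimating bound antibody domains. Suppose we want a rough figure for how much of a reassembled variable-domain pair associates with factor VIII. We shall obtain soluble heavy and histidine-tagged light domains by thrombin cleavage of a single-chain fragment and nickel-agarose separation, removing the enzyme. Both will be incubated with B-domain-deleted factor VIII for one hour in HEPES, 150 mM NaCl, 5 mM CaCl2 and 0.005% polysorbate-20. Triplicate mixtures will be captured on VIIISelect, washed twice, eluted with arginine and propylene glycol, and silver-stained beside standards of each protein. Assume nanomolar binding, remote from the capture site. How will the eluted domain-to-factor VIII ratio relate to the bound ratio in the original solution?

The resin captures factor VIII at a site remote from the antibody epitope, so free and domain-bound factor VIII should be recovered about equally. Incomplete capture or elution then lowers both bands together and leaves their ratio intact. Separate standards allow for the different silver staining of each protein, provided we stay within their range and convert mass to moles.

Could the domains reach the eluate by sticking to the resin itself? The matrix is hydrophilic agarose, its ligand is selective for factor VIII, and the mixture contains physiological salt and detergent. After two washes, such background should be small beside the specific recovery of a nanomolar binder. A lane without factor VIII would show its size, but we would not expect it to move a rough estimate.

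Washing also removes free domains, so some complex will dissociate without being replaced. For an affinity of a few nanomolar and typical association rates of roughly 10⁵ to 10⁶ per molar per second, the half-life is of the order of minutes to an hour. Two brief washes should therefore retain much of the complex, helped by rebinding within the beads, whereas prolonged washing would lose more.

The eluted molar ratio should thus approximate the bound ratio in the original solution, erring on the low side. If most of the factor VIII was occupied, we expect somewhat less than one heavy and one light domain per factor VIII.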